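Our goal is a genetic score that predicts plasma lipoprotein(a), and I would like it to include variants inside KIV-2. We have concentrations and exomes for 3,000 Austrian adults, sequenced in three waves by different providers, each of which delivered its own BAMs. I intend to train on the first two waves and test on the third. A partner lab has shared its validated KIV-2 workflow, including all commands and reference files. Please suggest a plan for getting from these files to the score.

Spend your first computing budget on remapping. Each provider's alignment has already sorted reads between KIV-2 and similar kringles. Later realignment inherits that sorting, so your score could learn provider artifacts and fail in the third wave. The loss in calling accuracy can reach tens of F1 points even with nominally equivalent software, although this rests on little evidence and the responsible difference is unknown.

1. Compare the BAM headers with the partner's pipeline. Wherever they are not identical, obtain raw reads, or name-group the entire BAM and write paired FASTQ. Remap all reads genome-wide with the partner's aligner, version, options, and reference. Exempt a wave only when a subset run both ways produces matching calls.

2. Pull reads from the strict repeat interval, including multimappers and excluding neighboring kringles.

3. Predict KIV-2B carriage by counting LPA reads with a short motif covering the T allele at KIV-3 exon 1 position 86. The cutoff is the mean plus two standard deviations among known noncarriers with comparable sequencing. Use the full repeat for people above it. For the rest, leave out the first-exon region of the KIV-2B unit, third in transcription direction. Omitting it for everyone would badly harm carriers' calls. The marker makes mistakes and is unproven outside Europeans.

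4. Align the extracted reads to a single unit, and call fractions down to roughly 1%.

5. Check a subset against repeat-specific amplicons for each provider and subtype. Compute F1 = 2TP/(2TP + FP + FN), counting confirmed, spurious, and missed calls respectively. Confirm that the KIV-2B variants at exon 1 positions 14, 41, and 86 have similar fractions and do not appear in almost everyone, which would suggest misplaced reads.

6. Only then fit and test the score. Use variant presence or fraction as predictors, since these data cannot assign variants to individual copies.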